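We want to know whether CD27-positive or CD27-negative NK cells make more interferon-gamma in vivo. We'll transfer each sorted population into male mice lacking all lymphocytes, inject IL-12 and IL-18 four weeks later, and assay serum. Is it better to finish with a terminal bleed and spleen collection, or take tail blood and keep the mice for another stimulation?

Your comparison assumes that a sorting label stays accurate for a month. In an empty host, differentiation or uneven growth can make separate populations converge, so their outputs look deceptively alike.

Mouse B1 cells offer a warning. B1a recipients can end up with B1b cells as well, for uncertain reasons, and make as much specific IgM as B1b recipients. Reports conflict, so each experiment needs both subsets counted per mouse and IgM related to each count. For your NK cells this is grounds for suspicion: if one group acquires the other's phenotype, you could miss a difference in cytokine production.

Take the spleens. Gate NK cells without CD27, count the positive and negative cells in each animal, and plot its interferon-gamma against each number. Don't just divide by total NK cells. Rely on the group comparison only if the sorted phenotypes have held.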